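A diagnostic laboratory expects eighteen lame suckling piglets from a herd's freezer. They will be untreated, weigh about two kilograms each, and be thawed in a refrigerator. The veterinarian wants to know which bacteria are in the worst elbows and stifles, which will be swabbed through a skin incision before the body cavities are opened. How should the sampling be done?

The target lies beneath a covering with a flora of its own. Anything left alive on such a covering may be dragged inward, and rapid heating probably leaves its crevices untouched. With searing alone, many cultures could be mixed, probably with bacteria from these piglets' hair and skin, hiding pathogens and making skin residents look guilty.

Use two treatments in succession. Disinfect the cleaned site with 70% alcohol, let it evaporate, and set the bottle and wipes well away. Then flame for 2–4 seconds, incise with a fresh sterile blade, and rub the synovial membrane without brushing the wound edges. On the limited evidence available, expect mixed growth to persist in between a quarter and a third of limb-joint samples generally, though perhaps fewer from elbows and stifles. For that reason, start with a normal-looking opposite joint, and read the two worst joints against that control.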